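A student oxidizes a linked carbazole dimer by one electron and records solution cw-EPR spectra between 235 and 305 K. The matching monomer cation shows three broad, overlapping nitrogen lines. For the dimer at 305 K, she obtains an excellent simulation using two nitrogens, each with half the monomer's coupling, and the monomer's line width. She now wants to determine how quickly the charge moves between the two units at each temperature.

Does her simulation demonstrate fast exchange?

No. Averaging of unresolved protons narrows lines while finite hopping broadens them, so an unchanged width may reflect cancellation.

What should she measure next?

She should obtain the hidden proton couplings by frozen-solution ENDOR, confirming that monomer and dimer agree.

How does she then extract rates?

She exchanges the largest isotropic proton couplings along with nitrogen, refits the monomer's residual width at each temperature with negligible exchange, fixes it, and fits only k. Because evidence is limited to one dimer, she also fits without protons to gauge the bias.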